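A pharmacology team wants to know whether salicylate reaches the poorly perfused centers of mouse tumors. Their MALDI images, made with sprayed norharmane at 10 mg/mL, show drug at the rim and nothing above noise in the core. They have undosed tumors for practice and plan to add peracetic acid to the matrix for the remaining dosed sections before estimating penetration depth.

First compare 0, 2, 3.5, 5 and 7 mM additive on salicylate-spotted tumor, selecting reproducible enhancement with microscopically fine, even crystals.

To see why, write signal as S = kG(a)C, where k is plain-matrix sensitivity, C is drug concentration and G is gain at additive level a. Equal spots give G = S(a)/S(0). With detection threshold T, drug disappears below C = T/[kG(a)].

G tracks crystal quality, being roughly one at 1 mM, two near 5 mM and below one at 10 mM. Coarse steps can miss this still imprecisely located peak, understating penetration.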